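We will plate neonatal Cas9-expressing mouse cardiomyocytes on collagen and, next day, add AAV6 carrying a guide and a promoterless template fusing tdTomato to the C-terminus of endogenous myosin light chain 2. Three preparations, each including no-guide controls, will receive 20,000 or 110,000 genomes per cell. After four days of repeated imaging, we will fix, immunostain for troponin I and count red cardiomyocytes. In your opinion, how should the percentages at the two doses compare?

Knock-in by homology-directed repair was developed largely in dividing cell lines, and it usually relies on repair activities concentrated in S and G2. Neonatal cardiomyocytes are leaving the cell cycle, so both doses might conceivably give almost no red cells. That would require editing to depend strictly on replication. However, AAV supplies abundant, persistent single-stranded donor and can support targeted integration in non-dividing cardiomyocytes. Cas9 is already present, and AAV6 transduces these cells well. Limited cycling may lower the ceiling, but it is unlikely to erase a dose response.

Saturation is another possibility. Equal percentages would require 20,000 genomes per cell to supply all the guide and donor that the cells can use. Only a small fraction of added genomes reaches the nucleus and uncoats, and knock-in demands more than simple transduction, so a 5.5-fold increase should still help.

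Fluorescence without targeted editing could also rise with dose. The donor lacks a promoter, however, so this background should be small. The no-guide controls measure it, and sarcomeric localisation would support a correct fusion. Strong myosin light chain 2 expression in ventricular cells should make edited cells visible within four days.

The 110,000 dose should therefore give a clearly higher percentage of red, troponin I-positive cells, probably by less than 5.5-fold. Rough estimates are several to ten percent at the lower dose and fifteen to twenty-five percent at the higher, with no-guide controls near zero. The direction is more certain than the absolute values.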